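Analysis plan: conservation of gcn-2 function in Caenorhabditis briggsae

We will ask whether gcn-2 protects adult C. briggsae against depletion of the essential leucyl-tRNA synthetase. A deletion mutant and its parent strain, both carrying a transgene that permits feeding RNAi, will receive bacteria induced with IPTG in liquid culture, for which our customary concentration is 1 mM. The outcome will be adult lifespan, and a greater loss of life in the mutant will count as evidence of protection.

The comparison will be made at both 0.25 and 1 mM IPTG before any negative result is accepted. In C. elegans fed rrt-1 RNAi, full induction leaves gcn-2 mutants and wild type dying about equally early. The lower dose reveals a mutant deficit of around 10%, presumably by sparing some synthetase activity. Should our species and clone share this behavior, using 1 mM alone would make a conserved function look lost.

Eight groups will run concurrently, covering both strains, both doses, and either RNAi or identically induced empty vector. Each will contain about 100 adults divided among several plates.

For each strain and dose, we will divide mean lifespan on RNAi by mean lifespan on empty vector, which accounts for differences in normal longevity. The parent's ratio minus the mutant's will measure sensitivity at that dose. Sharply shortened, overlapping curves at 1 mM will not by themselves count against conservation, and early death alone will not disqualify either dose.

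We will adopt 0.25 mM for subsequent work if it gives the larger gap in independent repeats.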